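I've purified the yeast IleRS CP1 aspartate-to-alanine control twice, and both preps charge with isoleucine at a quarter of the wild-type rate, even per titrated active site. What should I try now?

I'd stop purifying and treat the slower charging as a property of the mutant. Although this aspartate is far from the synthetic site, replacing it with alanine can slow steady-state charging by yeast IleRS severalfold, so your preps are probably fine. The usual active-site titration only shows that the enzyme makes adenylate, not that it handles tRNA normally.

You may already have a usable control. Confirm that it fails to deacylate preformed Val-tRNA, then match isoleucine charging activity with about four times as much enzyme and report the difference.

If you need to locate the defect, compare it with wild type across roughly 0.5 to 20 µM chargeable tRNA, with saturating isoleucine and ATP plus pyrophosphatase. If the gap closes, it's mainly a Km effect and you can simply use more tRNA. If you're using a transcript, try native tRNA too, since yeast IleRS is sensitive to anticodon modification.

If the gap persists, run pyrophosphate exchange. Normal activation points to a later step, and single-turnover charging will then separate slow transfer or tRNA positioning from slow product release. Transfer may or may not be affected, so choose time points covering rates from unchanged to about fivefold slower. Poor activation would make me sequence the whole construct, because both preps could share a second mutation.

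If you need equal kinetics, particularly for growth experiments, screen substitutions in the CP1 threonine-rich region for normal charging and loss of editing. Otherwise, slow charging could be mistaken for an editing phenotype.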